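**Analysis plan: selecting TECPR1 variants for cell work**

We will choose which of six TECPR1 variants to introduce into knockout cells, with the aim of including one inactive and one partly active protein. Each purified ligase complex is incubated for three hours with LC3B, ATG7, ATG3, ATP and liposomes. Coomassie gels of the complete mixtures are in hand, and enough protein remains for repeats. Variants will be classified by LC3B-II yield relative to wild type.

Classification will use fractionated repeats. ATG7 generates soluble AMPylated LC3B that can run with LC3B-II, so the existing gels could make a dead variant appear partly active.

We will sediment the liposomes without detergent (180,000 × g, 30 minutes) and load matching proportions of pellet and supernatant. Yield will be the fast pellet band divided by all LC3B across both lanes. Reactions lacking ATG3 will define inactivity, since they retain AMPylation, whereas ATP omission eliminates both products. Only variants whose yield reproducibly exceeds that baseline will be classified as active.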